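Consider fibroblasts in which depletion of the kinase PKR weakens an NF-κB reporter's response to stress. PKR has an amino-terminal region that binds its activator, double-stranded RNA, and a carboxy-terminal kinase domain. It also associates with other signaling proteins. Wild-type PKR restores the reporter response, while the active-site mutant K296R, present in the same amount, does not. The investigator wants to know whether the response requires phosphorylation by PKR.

Start with what produces a rescue. Let C equal 1 when a variant is catalytically active in cells, and let B equal 1 when its conformation and necessary interactions are intact. Each is otherwise 0. At matched expression, rescue R follows one of two rules.

If catalysis is required, R = C × B. If it is dispensable, R = B.

K296R gives C = 0 and R = 0. This fits the first rule, but also fits the second with B = 0. An immunoblot does not measure B, so it cannot distinguish them.

Only C = 0 with R = 1 contradicts a rule outright. The experiment should therefore give you the best chance of removing C while sparing B. Neighboring substitutions may damage B in the same way, so the routes to inactivity must differ. The steps follow from this.

1. Keep K296R, and add a mutant that blocks activation from the RNA-binding region. Prefer a single direct RNA contact, since changing a structural motif is more likely to damage B.
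2. Add a fragment without the kinase domain, which guarantees that its C is 0. Keep the amino-terminal region whole.
3. Deplete endogenous PKR through its untranslated region and match construct levels, so that abundance cannot explain R.
4. Measure C for each variant through stimulated eIF2α phosphorylation in PKR-null cells, and check PKR activation under your experimental stress, which may bypass RNA binding.
5. Tabulate C against R, looking for an inactive variant that rescues.

One such variant outweighs several failures, each of which could reflect B = 0. Real assays can miss weak activity, however, so fragment rescue in knockout cells is stronger confirmation. Test any proposed binding defect by co-immunoprecipitation. If all inactive variants fail, the first rule becomes more plausible, but remains unproven because each might have damaged B.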